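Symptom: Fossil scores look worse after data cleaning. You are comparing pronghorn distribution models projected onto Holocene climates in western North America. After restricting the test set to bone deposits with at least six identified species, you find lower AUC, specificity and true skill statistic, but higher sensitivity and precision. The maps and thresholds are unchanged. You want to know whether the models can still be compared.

Compare the share of retained and discarded deposits predicted suitable, separately for presences and absences. Higher shares among retained deposits explain the symptom: cleaning removed easy true negatives along with missed presences, lowering specificity and raising sensitivity. How often this happens is not well established, but lower discrimination alone does not indicate failure.

Restore all deposits, then raise the species minimum one at a time, stopping around six or when either class becomes scarce. Report counts and prevalence, and compare models within each cutoff. A consistent ranking supports your comparison even while AUC falls.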